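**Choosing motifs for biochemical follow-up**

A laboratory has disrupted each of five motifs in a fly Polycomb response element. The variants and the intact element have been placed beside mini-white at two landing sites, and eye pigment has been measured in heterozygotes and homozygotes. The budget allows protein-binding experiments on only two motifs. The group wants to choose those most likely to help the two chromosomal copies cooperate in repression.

The choice depends on how much pairing-sensitive silencing (PSS) each variant retains. A variant whose pigment doubles in homozygotes may seem to have lost it all. However, mini-white alone can rise far more than twofold at some sites. If it rose tenfold, that variant would still retain fivefold PSS. Evidence on such baselines is limited, so measure them before choosing motifs.

Integrate the empty reporter at both sites and assay it alongside the other lines, matching age and sex and using 30 to 50 heads per extract. Within each site, calculate:

PSS score = (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote).

Carry through all four uncertainties. Confirm that the intact element scores well above 1 at both sites, replacing any site where it does not. Then favor motifs whose disruption moves the score toward 1 at both.

Also inspect the pigment values and the empty/test ratio for each zygosity, since stronger repression in heterozygotes can lower a score too. The resulting shortlist applies to the eye reporter, and function at the native locus needs separate testing.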